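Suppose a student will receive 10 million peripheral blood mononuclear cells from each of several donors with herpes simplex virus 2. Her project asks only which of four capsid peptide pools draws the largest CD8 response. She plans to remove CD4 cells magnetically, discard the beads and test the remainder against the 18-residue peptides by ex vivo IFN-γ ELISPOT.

Question 1: When does discarding bead-bound cells waste blood?

It does so when a limited sample must supply both CD4 and CD8 peptide responses. Plating both fractions of one anti-CD8 separation then needs half as much as two depletions.

Question 2: Does that apply to her?

No. She wants CD8 responses alone, so her whole sample already serves one assay. Bead-bound CD8 cells would give similar counts and no extra wells.

Question 3: How should she proceed?

She should deplete CD4 cells as planned, plate 500,000 starting-cell equivalents per well and stimulate for 24 hours at 3.3 µg/ml per peptide.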